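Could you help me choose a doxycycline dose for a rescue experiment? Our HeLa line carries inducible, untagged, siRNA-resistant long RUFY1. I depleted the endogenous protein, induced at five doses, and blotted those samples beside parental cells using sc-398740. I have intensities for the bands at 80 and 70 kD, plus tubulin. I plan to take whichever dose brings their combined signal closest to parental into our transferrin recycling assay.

Match doses using the 80 kD signal only. In HeLa, this antibody's 70 kD band is a cross-reaction that remains after RUFY1 silencing, despite its isoform-like size. If it supplies half the parental sum, cells with no RUFY1 would already look half rescued.

1. Divide each background-corrected 80 kD intensity by tubulin.
2. Divide by the parental ratio, and pick the dose nearest one.
3. Describe this as restoring long-isoform RUFY1, without claiming a total.
4. Because validation is sparse, confirm that uninduced, silenced cells lose just the upper band.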